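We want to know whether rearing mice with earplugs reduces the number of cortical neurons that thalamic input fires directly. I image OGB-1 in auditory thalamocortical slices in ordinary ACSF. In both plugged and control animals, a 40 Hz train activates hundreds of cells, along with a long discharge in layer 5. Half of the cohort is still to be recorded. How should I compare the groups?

Counts like yours arise when the thalamic volley ignites an UP state, a self-sustaining cortical burst. Imaging lumps those spikes with direct ones, so your comparison would mostly reflect network recruitment. Turning the stimulus down is unlikely to rescue it, because direct spiking often requires more current than the burst does. Support for that ordering is slim, so run an intensity series in both groups.

For each remaining slice, find a current at which four pulses at 40 Hz consistently evoke UP states. Switch to phosphate-free, sulfate-free ACSF containing 4 mM CaCl₂ and 4.2 mM MgCl₂. Proceed only if the bursts vanish and the early field potential holds steady. If they continue, lower the current and test both solutions again.

In high divalents, average at least nine trials and score cells exceeding three baseline standard deviations in ΔF/F over about 130 ms. Confirm recovery on washout.

Compare responder fractions with the animal as the unit, leaving out the earlier counts. Patch some cells in each group to verify direct timing, and remember that raised spike thresholds may hide responders unequally.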